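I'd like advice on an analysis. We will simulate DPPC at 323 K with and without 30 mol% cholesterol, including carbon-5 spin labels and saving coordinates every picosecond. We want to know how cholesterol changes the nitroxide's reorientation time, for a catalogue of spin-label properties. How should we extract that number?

Time resolution is the usual worry, but picosecond frames are ample for nanosecond motion. Reading dynamics from a reporter becomes risky when its behaviour is assigned to the surrounding molecules. In simulated fluid DPPC, cholesterol can roughly double this label's time while the host gains order at almost unchanged time, without even the speed-up that a fixed-diffusion cone predicts. Nobody knows why, and findings differ between labs, so claims about the host need their own check.

Your catalogue describes the label itself, so there is no transfer to go wrong. Analyse it in the ordinary way. Form a unit axis from the cross product of its two N–C bonds, and average the second-rank correlation function over labels and time origins. Fit two exponentials and a plateau, and report the weighted mean decay time for each composition.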